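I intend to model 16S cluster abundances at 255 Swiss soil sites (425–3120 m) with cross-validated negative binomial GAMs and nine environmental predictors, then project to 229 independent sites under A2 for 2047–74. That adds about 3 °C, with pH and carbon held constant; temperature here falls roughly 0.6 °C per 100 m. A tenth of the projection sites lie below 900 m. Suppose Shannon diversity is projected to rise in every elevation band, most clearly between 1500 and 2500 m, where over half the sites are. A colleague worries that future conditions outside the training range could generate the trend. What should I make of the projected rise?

I'll convert the warming into elevation first. At 0.6 °C per 100 m, 3 °C is like moving about 500 m downhill. Since training reaches down to 425 m, only sites below roughly 925 m should become warmer than anything sampled. That is about a tenth of the projection set. GAMs can behave badly there, but those sites cannot produce a rise calculated separately in higher bands. The clearest increase, at 1500–2500 m, corresponds to temperatures now found at 1000–2000 m, comfortably within the sampled range.

Could the combinations still be new? Holding pH and carbon constant pairs upland soils with warmer climates, and precipitation may not shift as it does downhill. That would matter if most mid-elevation sites lacked comparable training soils, but a 500 m shift within 255 varied sites probably leaves substantial overlap. A multivariate similarity check would identify the exceptions.

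I also wonder about Shannon diversity calculated from predicted means, which are smoother than real samples and can look more even. Comparing modelled future with modelled present, normalised identically, removes most of that concern.

I would take the rise as a supported model projection, especially at 1500–2500 m, and would not attribute the overall trend to extrapolation. I would flag the band below about 900 m as unreliable and show the summary without it, expecting little change. The claim is that diversity among the modelled clusters rises under A2 with pH and carbon fixed, provided present spatial relationships hold through time.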